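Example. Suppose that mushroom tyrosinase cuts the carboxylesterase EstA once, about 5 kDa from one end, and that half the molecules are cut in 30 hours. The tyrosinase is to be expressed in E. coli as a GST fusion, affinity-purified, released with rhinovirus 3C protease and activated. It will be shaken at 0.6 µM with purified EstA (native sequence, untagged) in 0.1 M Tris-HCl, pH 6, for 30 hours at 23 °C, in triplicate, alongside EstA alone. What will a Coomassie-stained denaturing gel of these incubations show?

Each cut turns one EstA molecule into a large fragment and a piece of about 5 kDa. These may stay together in solution, but SDS and heat will separate them. After 30 hours, half the molecules remain intact, and the other half supply a band 5 kDa smaller. The small piece carries little mass and is likely to run with the dye front or wash out during staining.

EstA could also be cut by something carried over with the tyrosinase, which the EstA-only control would not reveal. However, GST is not a protease, and 3C strongly prefers a sequence resembling LEVLFQ/GP, which untagged EstA is unlikely to expose. Residual 3C should therefore add no appreciable cleavage. If activation uses a broad-specificity protease, that enzyme needs removing, but none is specified here.

Another possible loss is oxidation of EstA tyrosines to quinones, which could cross-link the protein into material that stays near the well. Erasing the expected pattern would require much of the EstA to react. Compact folded proteins are generally poor substrates, and no small phenol is supplied to promote coupling, so faint upper bands are more plausible than wholesale loss.

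All three tyrosinase incubations should therefore show an EstA doublet, comprising the full-length band and a band about 5 kDa below it. Their intensities should be similar, with the lower one slightly weaker because it has lost mass. EstA alone should give one full-length band. The 5 kDa piece will probably be invisible, while tyrosinase, at roughly a few tenths of a microgram per 10 µL loaded, may add a faint band of its own.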